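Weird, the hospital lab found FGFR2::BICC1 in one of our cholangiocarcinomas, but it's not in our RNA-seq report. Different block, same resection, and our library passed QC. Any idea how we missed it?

My first guess is that it's in your reads but was filtered out before the report. FGFR2 and BICC1 are both on chromosome 10, and a call can be lost to a low read count, a requirement for caller agreement or an overbroad filter on intrachromosomal events. Get the hospital's breakpoints, genome build and assay type, then search each caller's raw and discarded output for FGFR2. If it's there, fix the responsible filter and add a rescue list of known fusions. If it was dropped as too frequent in past cases, check which callers reported those, since one noisy caller can make a real fusion look like a common artifact. In that case, try counting only past cases where callers agreed, and check the change on confirmed positives.

Next most likely is that your block had too little tumor or poorer RNA. Cholangiocarcinomas can be mostly stroma, and a library made largely from stroma or liver will still pass QC. A targeted clinical panel is also usually much more sensitive than whole transcriptome sequencing. Have a pathologist estimate tumor content on an adjacent H&E, and check insert size, duplication and FGFR2 coverage. With only a handful of reads over exon 17, your negative means little, and I'd macrodissect and re-extract.

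If coverage is good but there's no call, look in IGV for soft-clipped reads at the end of exon 17 and a drop in coverage over exon 18. Searching the FASTQs for about 30 bases spanning the expected transcript junction, in both orientations, bypasses the aligner entirely. Hits there would point to an alignment or calling problem. If the hospital tested DNA, it's also possible that the rearrangement produces a different transcript or none.

A true difference between blocks is less likely, since FGFR2 fusions are usually early, clonal events. I'd exclude a sample swap first, by comparing SNPs with other data from the patient.

If that doesn't settle it, run junction RT-PCR or the hospital's panel on RNA from both blocks, using theirs as the positive control. Meanwhile, your negative is no reason to doubt the clinical result or the patient's eligibility for an FGFR inhibitor.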